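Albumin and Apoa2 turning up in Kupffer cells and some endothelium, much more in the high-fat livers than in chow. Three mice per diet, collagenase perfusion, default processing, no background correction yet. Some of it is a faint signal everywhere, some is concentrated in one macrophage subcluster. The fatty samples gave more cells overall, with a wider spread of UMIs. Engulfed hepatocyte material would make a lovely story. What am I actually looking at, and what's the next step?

The faint signal is most likely ambient RNA, since fatty hepatocytes break easily during isolation. The macrophage subcluster could be soup-rich droplets called as cells, hepatocyte doublets or attached fragments, or, less likely, real engulfment.

Start with each mouse's barcode rank plot and locate that subcluster on it. Low UMIs, weak Clec4f and Vsig4, and a profile resembling empty droplets point to overcalling, which would also explain the extra cells. Tighten the cell calls if so, since those droplets can make SoupX overcorrect. Set --force-cells modestly above expected recovery, keeping part of the low peak visible on a histogram of log UMIs, then cut at each library's trough, sparing real RNA-poor cells such as neutrophils. High UMIs with both full expression programmes suggest doublets, which scDblFinder can help flag.

Then run SoupX per library on the cleaned calls, or CellBender on the raw matrices. Use endothelial cells and lymphocytes as comparators, and ask whether the macrophages retain excess hepatocyte RNA in all three high-fat mice. Compare diets by mouse-level pseudobulk, watching for residual hepatocyte genes among the hits.

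If the subcluster survives with normal complexity and its own programme, such as Trem2, Gpnmb and Cd9, it is worth pursuing, although sequencing cannot distinguish swallowed material from material stuck outside. For that, use Alb RNAscope with F4/80 and CLEC4F staining and confocal stacks on tissue sections. Look particularly at crown-like structures, where macrophages surround dying hepatocytes and often lack CLEC4F. Engulfed RNA degrades quickly, so add a hepatocyte protein such as CPS1.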